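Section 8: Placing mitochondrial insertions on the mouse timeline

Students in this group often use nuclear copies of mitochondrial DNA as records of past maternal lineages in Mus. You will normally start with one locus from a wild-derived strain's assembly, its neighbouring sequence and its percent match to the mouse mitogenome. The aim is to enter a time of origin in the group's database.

1. Search for both flanks in separately assembled strains and related species. Score an absence only when the flanks meet, since a gap proves nothing.
2. Measure every copy's identity to a single mitogenome, duplicated in tandem because it is circular. This comparison matters most. An insertion can sit in the right place yet carry bases borrowed from mitochondrial reads, turning about 90% into 98% and erasing roughly four fifths of its age. That explanation remains an inference, and high values that agree can be real.
3. If one copy exceeds the rest by several points, or you have only one, recover it from long reads or amplicons anchored in the flanks. Failing that, enter "unverified, possibly much older".
4. Date confirmed alignments over 150 bp, omitting the control region. For copies above 80% identity and under about 10 million years, use (1 − f) × T, where T is the clade ancestor's age and f is the share of subsequently changed mitochondrial sites matching the modern base. Otherwise, divide Kimura distance by the summed mitochondrial and nuclear rates.
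5. Enter a range and compare it with the species distribution, because point estimates often miss.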